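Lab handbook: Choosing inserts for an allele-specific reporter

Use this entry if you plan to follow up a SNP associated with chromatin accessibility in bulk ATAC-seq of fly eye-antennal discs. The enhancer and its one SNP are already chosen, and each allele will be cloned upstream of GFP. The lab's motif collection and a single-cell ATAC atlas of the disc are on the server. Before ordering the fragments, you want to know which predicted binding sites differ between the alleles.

There is only one variant here, so nothing is being tested for enrichment. Cell populations matter when you compare many accessibility QTLs with control SNPs. In this disc, confining both groups to each population's accessible regions, taken from a separate single-cell atlas, finds motifs that a pooled comparison misses. Those count as candidates after correction over all motifs and region sets. A single allele's motif score, however, comes from its sequence and is the same whichever set holds the enhancer.

1. Extract the enhancer twice, changing only the SNP, so that any score difference belongs to that base.
2. Score both versions with Cluster-Buster, using identical motifs and settings to keep the scores comparable.
3. Subtract the reference score from the alternative score and flag changes greater than 3 in either direction, because a variant can create a site or destroy one.
4. Group similar flagged motifs into families, since several may describe the same site.

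Order the two fragments with the flagged sites well inside their ends, and build the reporters as usual.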